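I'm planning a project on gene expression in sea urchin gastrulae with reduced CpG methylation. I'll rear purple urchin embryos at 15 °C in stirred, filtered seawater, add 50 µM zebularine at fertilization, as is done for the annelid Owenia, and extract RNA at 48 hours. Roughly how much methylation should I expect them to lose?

Best answer: You're asking a recipe from one species to supply a number for another. Two embryos can share a habitat and still respond quite differently to a chemical, so neither the size of its effect nor its safety necessarily comes along with the recipe.

With an annelid dose in an echinoderm, I can't give you a trustworthy figure. If the loss is tiny, you could read unchanged expression as proof that methylation does nothing. If the drug is toxic, you could read delayed development as gene regulation.

Both risks are real for cytidine analogs. Even in Owenia, a day at that dose lowers methylation by only about 4%, and decitabine and 5-azacytidine derail development. In the anemone Nematostella, zebularine is highly toxic at a fifth of your concentration, while the non-nucleoside GSK-3484862 removes most methylation and leaves normal-looking embryos. Nobody knows why the outcomes differ.

Get your own number by testing 10, 25, 50 and 100 µM zebularine together with 5 µM GSK-3484862 and solvent controls. Use at least three crosses, record gastrulation and survival, and run shallow enzymatic methyl sequencing. Build the RNA experiment around the loss at the lowest dose that works reproducibly and leaves properly patterned embryos.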